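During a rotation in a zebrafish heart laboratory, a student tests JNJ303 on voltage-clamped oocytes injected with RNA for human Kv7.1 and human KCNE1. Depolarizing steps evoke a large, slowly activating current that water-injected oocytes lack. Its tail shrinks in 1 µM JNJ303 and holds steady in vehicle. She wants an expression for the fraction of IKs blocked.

Attribution is doubtful when JNJ303 prolongs zebrafish action potentials, because many currents set their duration and the fish channel barely responds to the drug. These oocytes express the sensitive human channel, and its current is measured directly, so the ordinary calculation applies.

At a fixed tail voltage, leak-subtracted current is I = N × P × i, the product of channel number, open probability and single-channel current. Inhibiting a fraction f of that activity leaves I(drug) = (1 − f) × I(baseline). Hence f = 1 − I(drug)/I(baseline). Calculate this for each oocyte and report it as IKs block.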